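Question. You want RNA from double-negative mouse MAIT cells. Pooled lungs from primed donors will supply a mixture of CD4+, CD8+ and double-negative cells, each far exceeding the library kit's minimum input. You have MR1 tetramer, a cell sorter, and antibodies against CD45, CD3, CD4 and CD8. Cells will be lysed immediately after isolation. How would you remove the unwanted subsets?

Model answer. Scarcity is the usual concern with MAIT cells, but these pooled lungs provide more than enough.

Removing cells by their surface markers raises the question of whether the removal will last. It need not when a treated population subsequently expands. In Rag2−/−γC−/− recipients of MAIT cells, a brief, early course of anti-CD4 and anti-CD8 clears conventional T cells, yet eventual MAIT frequency and subset proportions change little. The mechanism is unknown.

That outcome requires living cells to persist or reappear between treatment and measurement. Here a sorter can physically exclude stained cells without having to kill them, and immediate lysis leaves no opportunity for growth or a change of phenotype.

Ordinary marker-based exclusion is therefore right. Gate on live, single CD45+ CD3+ tetramer+ cells, exclude those staining for CD4 or CD8, and collect the rest into lysis buffer.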